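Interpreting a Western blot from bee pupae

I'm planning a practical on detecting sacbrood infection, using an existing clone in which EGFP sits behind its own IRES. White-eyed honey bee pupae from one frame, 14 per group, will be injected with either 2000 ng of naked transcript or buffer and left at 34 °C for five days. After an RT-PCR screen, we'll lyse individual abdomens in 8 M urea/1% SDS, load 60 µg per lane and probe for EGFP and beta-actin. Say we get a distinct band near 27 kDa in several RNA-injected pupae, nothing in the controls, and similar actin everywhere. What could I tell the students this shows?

Let's start with the band's size. EGFP behind its own IRES is translated separately from the viral polyprotein, so we expect free protein at about 27 kDa. Blank buffer controls argue against a cross-reacting bee protein, and similar actin tells us those lanes were properly loaded and transferred.

Could the injected RNA have made that protein without ever replicating? It is a translatable message and EGFP is stable, so we should put rough numbers on it. Two micrograms of a transcript around 10 kb long is about 4 × 10¹¹ molecules. If a distinct band needs around 0.1 to 1 ng of EGFP, and our lane holds a percent or two of the abdomen's protein, we need something like 10¹¹ to 10¹² EGFP molecules per abdomen. At a hundred or so proteins per message, that requires on the order of 1% of the dose to reach the cytoplasm intact. For naked RNA facing haemolymph nucleases and then cell membranes, we would expect far less. A few successful entries followed by replication and spread explain the band much more easily, and also fit its appearing in only some pupae.

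Leftover input matters more for our RT-PCR screen, which can detect tiny amounts of surviving RNA. That makes the blot the more persuasive of our two results.

We can tell the students that the positive pupae expressed EGFP from the clone, and that this is good, though indirect, evidence that the transcript established a replicating sacbrood infection. The blot does not measure infectious particles, and a blank lane in an RNA-injected pupa means only that EGFP was below detection. If they ask how we could show replication directly, we would look for viral RNA rising over time or for its negative strand.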